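When we draw a boundary around the most conspicuous examples of something, the modest examples end up outside it.

Grow single mammary cells in gel and count the visible organoids, and you will miss progenitors whose clones are small. Wells that look empty can yield colonies when replated, so a population that makes smaller clones seems to contain fewer progenitors.

Or probe a protein with an antibody against the sequence that the kinase Akt phosphorylates. If you count only sites that fit the sequence fully, you omit partial fits that the antibody also sees, and may be puzzled when the band survives mutation of your one candidate. Each time, falling short of a standard is mistaken for absence.

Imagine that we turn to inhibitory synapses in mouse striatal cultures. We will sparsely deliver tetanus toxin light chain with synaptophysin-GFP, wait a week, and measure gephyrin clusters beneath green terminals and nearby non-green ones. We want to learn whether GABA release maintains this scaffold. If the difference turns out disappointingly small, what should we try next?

Ask first who has fallen outside our boundary. We admit terminals by brightness, and a brightness rule makes its mistakes among low expressers. A non-green terminal may be the well that only looks empty, or the partial site that still counts. If it is silenced, our baseline shifts towards the treated value, and we underrate the importance of release.

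Discarding dim terminals won't help. In sparsely infected cultures, many terminals with no visible GFP at all can have lost VAMP2, since traces of enzyme suffice. The evidence comes from one culture system, so test ours: locate terminals by bassoon, and see whether non-green ones lack intact VAMP2 more often than terminals in toxin-free cultures. Alongside that, repeat the experiment with sister cultures given reporter-only virus on the same day, and measure gephyrin only beneath green terminals in both.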